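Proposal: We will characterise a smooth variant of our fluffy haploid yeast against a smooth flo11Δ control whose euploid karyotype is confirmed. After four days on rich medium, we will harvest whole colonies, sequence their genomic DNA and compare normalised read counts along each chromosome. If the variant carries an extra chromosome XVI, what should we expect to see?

Review: Strain construction can itself introduce aneuploidy, but your control's karyotype answers that concern. I also considered the use of a knockout to match one visible trait. Knockouts often remove additional functions, whose consequences get mistaken for those of the trait. Deleting FLO11 alters many transcripts beyond those affected by smoothness, probably through regulatory feedback, which makes it a misleading shape control for RNA sequencing.

Those changes may well occur in your colonies. To mislead you, however, they would have to affect what you count, and repressing a gene does not change its number of DNA copies. This euploid strain is a sound reference, so proceed as planned. For a disome, expect a variant-to-control ratio near two along chromosome XVI, and near one along the other chromosomes.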